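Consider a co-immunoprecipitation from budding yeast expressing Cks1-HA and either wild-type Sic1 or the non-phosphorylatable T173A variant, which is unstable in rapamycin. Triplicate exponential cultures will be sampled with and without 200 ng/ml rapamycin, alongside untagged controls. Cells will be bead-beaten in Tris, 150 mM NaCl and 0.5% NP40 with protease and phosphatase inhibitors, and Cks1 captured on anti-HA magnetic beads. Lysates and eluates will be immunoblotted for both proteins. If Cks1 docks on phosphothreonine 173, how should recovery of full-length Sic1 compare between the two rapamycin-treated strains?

Let's draw what reaches the beads. A co-IP works best with stable proteins whose association survives lysis and washing, whereas we have a disordered, readily degraded protein held partly by a phosphate. Could we lose the interaction in the extract? We would have to lose most of the wild-type Sic1 or its phosphorylation, and with cold, quick handling, both classes of inhibitor and this mild buffer, that is unlikely. The lysate blots will show whether full-length protein survives.

Next, we normally read less prey as weaker binding, which assumes equal prey going in. Rapamycin promotes T173 phosphorylation and Sic1 accumulation, while T173A is unstable, so the mutant will give a weaker eluate band even without a docking defect. That difference could easily be severalfold. It pushes in the same direction as docking, so it affects our interpretation without reversing the prediction, and we already have the inputs needed to assess it.

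We should also draw a second route to the beads. Cks1 binds Cdc28, and Sic1 binds Clb–Cdc28 through its C-terminal inhibitory region, independently of T173. Other phosphothreonines can also engage Cks1. These contacts could retain appreciable mutant protein and narrow the difference per unit of input, especially as the inhibitory contact is tight. They give us no reason to expect equal total recovery when the mutant is both scarcer and missing a docking site.

So we expect clearly more full-length Sic1 with Cks1-HA from rapamycin-treated wild type, a weak but not necessarily absent T173A band, and essentially none from untagged controls. We should compare eluted Sic1 relative to its input and to captured Cks1. A deficit remaining after that correction supports docking on phosphothreonine 173. If recovery merely tracks input, we have shown the instability, and testing docking would need purified Cks1 with phosphorylated and unphosphorylated T173 peptides.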